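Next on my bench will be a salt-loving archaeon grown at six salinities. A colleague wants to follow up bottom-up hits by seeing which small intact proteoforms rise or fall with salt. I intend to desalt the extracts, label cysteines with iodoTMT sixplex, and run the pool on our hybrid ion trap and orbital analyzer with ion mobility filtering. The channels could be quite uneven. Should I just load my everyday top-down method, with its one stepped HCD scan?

That would risk a long list of names with few salt profiles attached. With small E. coli proteoforms and channels up to eightfold apart, stepping through 30/40/50% produces a complete reporter set for roughly one in four cysteine-containing identifications. Energies chosen for sequencing probably free too few reporters from intact proteins. Known ratios from a single lysate still come out close, so that control wouldn't alert me.

The alternative is to identify each precursor by CID at 25% and collect its reporters in a second scan, by HCD at 80%. In the bacterial case, identifications drop to about 70% of their former number while quantified proteoforms roughly double. My archaeal extracts may benefit similarly, and trying it takes only a method edit.

I'll first tell my colleague which hits lack cysteine, since those will be unlabeled. I'll score runs by cysteine-containing proteoforms with six reporters, and include one stepped injection of the same pool for comparison. Unless that injection matches the score, this project runs on 25% CID plus 80% HCD.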